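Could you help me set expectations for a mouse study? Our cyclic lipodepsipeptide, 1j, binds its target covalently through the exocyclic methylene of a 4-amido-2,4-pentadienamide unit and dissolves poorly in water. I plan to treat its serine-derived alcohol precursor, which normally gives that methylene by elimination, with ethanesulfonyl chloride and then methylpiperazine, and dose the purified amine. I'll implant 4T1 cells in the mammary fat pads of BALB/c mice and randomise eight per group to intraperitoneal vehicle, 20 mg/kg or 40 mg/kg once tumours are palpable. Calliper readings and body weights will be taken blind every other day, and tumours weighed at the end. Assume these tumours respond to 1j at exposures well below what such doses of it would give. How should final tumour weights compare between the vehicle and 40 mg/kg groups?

The molecule entering the mouse is the methylpiperazine adduct of 1j, formed either by displacement of the sulfonate or by elimination followed by conjugate addition. It is more soluble when protonated, but it lacks the methylene needed to bind the target. If it stayed masked, the tumours might not respond.

However, the amine sits next to a carbon whose proton is acidified by the conjugated enamide, making the adduct a vinylogous Mannich-type base. At 37°C and physiological pH, it can expel methylpiperazine by retro-Michael elimination. Once it is diluted into peritoneal fluid and blood, re-addition is negligible, so 1j should be progressively regenerated. Release would have to be very slow relative to clearance to erase the stated exposure margin. The rate is unmeasured, but partial conversion should suffice, even allowing for the adduct's added mass.

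The same elimination could begin while the dose waits in the vial, precipitating 1j. Freshly prepared, mildly acidic solutions should keep this loss small.

Final tumour weights should therefore be clearly lower at 40 mg/kg than with vehicle, because the amine acts as a soluble prodrug of 1j. Slower growth is likelier than eradication, although the size of the reduction cannot be predicted from these facts.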